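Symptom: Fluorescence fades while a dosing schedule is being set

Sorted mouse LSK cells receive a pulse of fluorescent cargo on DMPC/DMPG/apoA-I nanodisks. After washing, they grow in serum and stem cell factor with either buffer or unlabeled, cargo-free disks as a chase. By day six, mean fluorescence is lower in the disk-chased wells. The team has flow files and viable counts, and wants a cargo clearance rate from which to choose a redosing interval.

**Possible cause:** The chase may have increased growth. Empty disks can raise both total and absolute LSK counts, and each division roughly halves a stable label's amount per cell. Fitting fluorescence alone would then mistake dilution for clearance. HDL's suppression of progenitors in mutant or fat-fed mice, or after LDL stimulation, gives no assurance that these wells grew less.

**Remedy:**

1. Compare cell numbers first. Multiply viable cells by the LSK fraction of viable cells, and report that number alongside the total. Expect both to be higher with disks, even if the percentage is similar.
2. Divide disk-chased counts by buffer counts within each independent experiment, and use paired comparisons across experiments.
3. Repeat with buffer, empty-disk and loaded-disk arms on the proposed schedule. Match lipid composition, lipid and apoA-I amounts, feeding and residual detergent. Loaded divided by empty shows whether the cargo changes growth further.
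4. Titrate empty disks through the entire culture, since redosing cargo also adds carrier.
5. Measure fluorescence soon after washing, before much division, and at later harvests. Report background-corrected signal per cell within each gate, because the mixture of cell types changes.
6. Multiply the arithmetic mean signal across all viable cells by their count to estimate label remaining in the cells. If that holds steady while signal per cell falls, dilution explains the fading. Set the interval using both true loss and growth at the intended disk dose.
7. Do not dismiss extra growth because a pathway assay is negative. Disks can expand these cultures with no detectable rise in β-catenin.

**Limits:** This growth effect is unexplained and rests on one laboratory's work. Recheck its direction before transferring the schedule to serum-free medium, richer cytokines, other doses, native HDL, human cells or animals. Extra LSK cells count as functional stem cells only after transplantation confirms it.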